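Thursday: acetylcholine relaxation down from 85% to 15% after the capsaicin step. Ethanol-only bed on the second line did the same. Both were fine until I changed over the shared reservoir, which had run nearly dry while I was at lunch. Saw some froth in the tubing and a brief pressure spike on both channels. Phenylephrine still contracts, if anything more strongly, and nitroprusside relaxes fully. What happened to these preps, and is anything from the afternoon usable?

You almost certainly perfused air through both beds and stripped the endothelium. The low reservoir, froth and pressure spike all fit, and air is a standard way to denude this preparation. Full nitroprusside relaxation shows the muscle is fine, while stronger phenylephrine contraction reflects lost endothelial restraint. The ethanol-only bed failing too means you can't blame capsaicin.

Use the pressure spike as your cutoff:

1. Keep everything recorded before it, provided flow and baseline were steady as the reservoir ran down.
2. Exclude later data from your intact-endothelium analysis, including the capsaicin comparison. Even nerve responses are confounded by the change in tone.
3. Keep the later phenylephrine and nitroprusside responses only as exploratory observations in largely denuded beds.

Washing won't restore the endothelium, so repeat with fresh preps. The one alternative worth checking is a mistake in the replacement buffer or a degraded acetylcholine dilution. Remake both, and if Thursday's solutions are still around, compare them on a healthy bed at the end of a run.

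Next time, fit a bubble trap just before each cannula, and use a reservoir that outlasts the experiment (two lines at 5 mL/min need 600 mL an hour). Top up with warm, gassed buffer, since cold buffer releases bubbles as it warms. If air gets in, stop the pump and purge with the beds disconnected.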